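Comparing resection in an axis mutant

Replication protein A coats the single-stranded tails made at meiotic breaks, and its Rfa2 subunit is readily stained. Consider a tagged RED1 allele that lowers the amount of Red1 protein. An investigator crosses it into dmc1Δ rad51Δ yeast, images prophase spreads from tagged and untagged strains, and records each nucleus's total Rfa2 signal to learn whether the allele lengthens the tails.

A higher total cannot establish longer tails. Reduced Red1 favors large RPA clumps where DAPI staining is faint, and such clumps also arise in rad50S mutants, which break DNA without resecting it.

Process rad50S versions of both genotypes in parallel, and use them to set size and DAPI criteria for clumps. Report clump frequency as its own result. Then quantify chromosomal foci and tracks outside clumps, subtracting background and keeping clump-bearing nuclei. As this correction remains unvalidated, verify that rad50S falls near baseline, and let a hotspot Southern blot decide whether tails are longer.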